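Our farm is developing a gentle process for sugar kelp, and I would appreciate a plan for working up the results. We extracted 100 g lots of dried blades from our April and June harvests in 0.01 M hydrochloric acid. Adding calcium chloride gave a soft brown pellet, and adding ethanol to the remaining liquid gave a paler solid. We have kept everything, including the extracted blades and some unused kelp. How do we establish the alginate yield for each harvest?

The natural first move is to dry the calcium pellet and count it all as alginate. With your extraction, that could give several times the true yield, possibly ten times or more. Very weak acid dissolves fucoidan but little alginate, and calcium brings down other material too. Fucose can even outweigh mannuronic acid in the pellet. You therefore need its composition, and steps 3 and 4 matter most.

1. Wash and dry both precipitates. Record their masses and those of the dry starting kelp and residue, noting whether the kelp was raw or pretreated.
2. Hydrolyse a sample of all four materials. Use 72% sulfuric acid for one hour at 30 °C, dilute to 4%, and heat for one hour at 121 °C. Treat a known alginate identically to estimate uronic acid recovery.
3. Run anion-exchange chromatography. Mannuronic and guluronic acids indicate alginate, fucose indicates fucoidan, and glucose indicates laminarin, although cellulose also contributes glucose in the kelp and residue. Determine ash as well, since a pellet low in fucose may still be impure.
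4. Divide each uronic acid mass fraction by its fractional recovery, add the two, and multiply by 0.907 to convert free acids to polymer. With this alginate fraction, percentage yield is 100 × pellet mass × alginate fraction ÷ dry kelp mass.
5. Make the same calculation for the pale solid and list it separately. Alginate can pass through the calcium step and form a substantial part of it.
6. Calculate the release of each sugar as starting mass × starting fraction − residue mass × residue fraction. The two precipitates combined should contain no more than this. Percentages alone would ignore the mass lost in extraction.
7. Name each solid by its sugars, then compare April with June.

The expected overestimate is based on limited evidence, and salts, uncounted guluronate and hydrolysis losses may exaggerate it, so do not just divide by ten. If you cannot get the analysis done, report "CaCl₂-precipitated solids, alginate content undetermined", without converting to alginic acid or comparing with purified alginate yields.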